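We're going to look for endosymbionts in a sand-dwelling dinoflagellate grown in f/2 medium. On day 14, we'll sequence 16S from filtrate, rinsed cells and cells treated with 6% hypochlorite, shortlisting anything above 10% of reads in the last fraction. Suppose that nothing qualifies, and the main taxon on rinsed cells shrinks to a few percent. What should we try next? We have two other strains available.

Your search admits only candidates that survive a treatment meant to remove impostors. An empty list from any such screen is ambiguous, because real candidates may be vulnerable too, or may spend much of their life cycle where the treatment can reach them. With bleach as the gatekeeper, changing strains could mean abandoning the very symbiont you want.

A bacterium living in dinoflagellate cells can fall from around a third of reads to below 5% after this wash. Possibly its DNA is harmed inside the host, or possibly an extracellular stage supplies most of its reads. The evidence is limited, and ordinary surface bacteria decline too, so the fall establishes neither location.

I would stay with this strain and rebuild the shortlist from taxa enriched in rinsed cells over filtrate. Check whether any belong to an obligately intracellular lineage such as the chlamydiae, and sequence 18S for other possible hosts. Then use specific fluorescent probes, an antisense control and confocal stacks, examining many cells because most may be empty. Until you have those images, record each candidate as closely associated, location unresolved.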